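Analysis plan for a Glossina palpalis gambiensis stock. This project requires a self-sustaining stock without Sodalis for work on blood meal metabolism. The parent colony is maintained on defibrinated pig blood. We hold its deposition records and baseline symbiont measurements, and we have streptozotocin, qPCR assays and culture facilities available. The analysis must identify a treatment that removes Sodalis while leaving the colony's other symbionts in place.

Most investigators would begin with the strongest dose that leaves Wigglesworthia intact, since fertility depends on that symbiont. We will not use that criterion. In G. morsitans morsitans, streptozotocin at 2.5–20 µg/ml atrophies the ovaries and prevents deposition beyond the first cycle without lowering Wigglesworthia density. Continuous feeding at 0.5 µg/ml maintains reproduction and produces cleared progeny. Support for that dose is limited to one colony on horse blood, so our species and diet require a pilot.

1. We will assign newly emerged flies to 0, 0.25, 0.5 or 1 µg/ml, supplied in every meal at roughly 48-hour intervals. No injections are needed.

2. Females will be mated at three to four days old and will stay on treatment throughout reproduction.

3. The primary outcome will be larvae deposited divided by surviving females, calculated separately for each cycle and compared with the untreated group. No dose can pass before cycle two is complete, because a damaging dose can still permit one birth.

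4. Wherever deposition ceases, we will dissect ovaries and quantify Wigglesworthia. Atrophy with normal density will point towards drug toxicity rather than symbiont loss.

5. All pupae, including the earliest, will be retained and labelled by dose and cycle.

6. Progeny from each cohort will be tested for Sodalis by exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls. Wigglesworthia, and Wolbachia if the parent colony carries it, will be expressed as genome copies per host genome and compared with age-matched controls.

7. We will select the lowest dose that combines cleared progeny with continued fecundity, and calculate cage numbers from its measured yield.

8. Flies from cleared cohorts will be intercrossed on antibiotic-free blood. We will verify clearance in their progeny and retest the stock fortnightly.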